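When you use a constitutive, cell type-specific Cre driver to delete a gene that neighboring lineages also need, the phenotype can spread beyond the targeted cells as the animals age. This happens in the mouse intestine when Atoh1 is deleted with Defa4-Cre to ablate Paneth cells. The cross removes Paneth cells long term, but with age the loss extends to all secretory cells in the small intestine, while secretory specification in the colon stays intact. If you rely on the driver's nominal specificity, you will credit Paneth cells with a result from animals that lack other lineages too.

Those lineages are vulnerable because they also require Atoh1, so they can be lost wherever deletion reaches their precursors. Why the loss broadens is uncertain. One possible explanation is that occasional recombination in stem cells creates mutant crypts that accumulate over time. Another is that chronic inflammation contributes, since the cross has been used on a background of TNF-driven ileitis.

Whichever is right, validate the model at the age of your experimental endpoint. Use Cre-negative littermates of the same disease genotype as controls, because TNF-driven ileitis itself depletes Paneth cells. Stain small intestine and colon from both groups with Alcian blue/PAS and for lysozyme. Paneth cell loss with normal goblet cells supports a Paneth-specific reading, once you have also confirmed that enteroendocrine and tuft cells are present in normal numbers. Goblet cell loss confined to the mutant small intestine means that the phenotype has broadened. Equal loss in controls points instead to inflammation, age itself or failed staining. Corroborate Paneth-specific conclusions with a second ablation method, such as Defa4-Cre-activated diphtheria toxin A, and check that model the same way, since it shares the driver.

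Plan for broad loss in mice of roughly five months or older, but don't treat that as the age of onset or assume that younger mice are strictly Paneth-specific. Check the timing and extent in your own colony, particularly in mice without inflammation. Don't assume that the same progression carries over to other drivers, other floxed genes or inducible deletions.

This cross spares colonic secretory specification, so older mutants are useful for separating small intestinal from colonic secretory functions. It also remains a valid Paneth ablation model whenever the other lineages are confirmed intact at the endpoint, whatever happens later. If they are intact, make the Paneth-specific claim. If they are depleted, interpret the experiment as small intestinal secretory cell loss.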